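Dear student,

A crawling nematode bends both to undulate and to turn, and as one motion strengthens, the other tends to fade. Total bending can therefore stay level through a real change of gait, which appears only when the two are scored apart.

In cells lining blood vessels, the regulator DLC1 can block the signalling protein Rho at the bottom membrane, yet extracts look normal because Rho remains active elsewhere. Both totals bury a large change in one part.

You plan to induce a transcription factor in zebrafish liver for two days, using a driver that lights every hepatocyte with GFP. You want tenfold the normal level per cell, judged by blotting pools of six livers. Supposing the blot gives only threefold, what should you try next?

Your blot is also a total, and any part that stays unchanged drags a total toward baseline. Responding hepatocytes could be hidden just as that bottom membrane is, even with nothing opposing them as in the worm. GFP shows where the driver works, but another protein may accumulate in only a minority of those cells. This happens in fly fat body, though in fish it is only a suspicion. More inducer might then overdose cells already on target.

So first stain for the factor in induced and uninduced livers, matching age, dose and timing. Count cells with a separate nuclear dye, and find the fraction, f, above a threshold set from the controls. If cells have similar sizes and baselines and the rest are unchanged, a blot ratio B puts responders at 1 + (B − 1)/f. With a fifth responding, your threefold would already mean elevenfold.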